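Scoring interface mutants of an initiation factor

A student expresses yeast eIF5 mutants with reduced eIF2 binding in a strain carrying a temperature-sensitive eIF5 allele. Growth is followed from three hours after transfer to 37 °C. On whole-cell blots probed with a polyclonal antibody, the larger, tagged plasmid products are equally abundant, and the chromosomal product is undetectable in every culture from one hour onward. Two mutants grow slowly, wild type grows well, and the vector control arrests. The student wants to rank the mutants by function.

Growth in a complementation assay reflects all the forms of a protein present in the cell. When a heat-inactivated form persists, it can hold the binding partner and make a weakly binding mutant seem worse than it is. In proteins that assemble with themselves, it can also support a defective mutant through mixed assemblies. Those circumstances call for retesting in a depletion or deletion host. Reports of such effects are mixed, so each system should be checked.

Here the blots supply that check. The chromosomal product disappears two hours before measurement begins and stays undetectable in every culture, including those expressing mutants. The shift has already depleted it, so the ordinary analysis applies and no second host is needed.

1. Grow several independent transformants of each construct at the permissive temperature, including wild type and empty vector.
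2. Dilute them to the same density, shift to 37 °C, and wait three hours as before.
3. Record optical density within the instrument's linear range, subtracting the medium blank.
4. Fit the natural logarithm of density against time during exponential growth. The slope is the growth rate.
5. Divide each mutant's rate by the rate for plasmid-borne wild type in the same run. The arrested vector control shows that continued growth depends on the plasmid product.
6. Rank the mutants by mean relative rate, report the variation among transformants, and leave mutants tied where the data cannot separate them.

The two slow growers can be reported as having a reduced ability to support growth at 37 °C. Equal abundance excludes a simple shortage of protein, so the defects belong to the mutants. The conclusion applies to the temperature tested, and the ranking alone does not prove that weakened eIF2 binding is the only thing wrong with them.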